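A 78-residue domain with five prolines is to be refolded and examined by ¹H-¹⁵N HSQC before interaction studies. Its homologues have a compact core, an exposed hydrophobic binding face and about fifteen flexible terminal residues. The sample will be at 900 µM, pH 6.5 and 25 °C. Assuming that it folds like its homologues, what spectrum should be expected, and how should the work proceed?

Model answer: A material with a greasy surface is being measured only at high loading. Such materials tend to collect into less accessible forms, so their output can fall as their amount rises. Packing more of a sparingly soluble drug's nanoparticles into a slowly eroding film, for instance, can lessen the amount delivered, probably through internal precipitation.

A folded monomer should give about 72 backbone peaks, well spread apart from a central group from the flexible termini. Whether this domain aggregates cannot be known beforehand, but the hydrophobic face makes it plausible. If it does, the core's lines will broaden with particle mass and may vanish. Expect then far fewer peaks, mainly between 7.8 and 8.5 ppm, from the termini and any unfolded minority. The protein would look disordered despite having folded.

Such a spectrum is therefore no reason to refold until aggregation has been tested. Count the peaks, dilute an aliquot to roughly 20 µM, and collect much longer. Introduce CHAPS stepwise to about 10 mM without changing pH or temperature, and choose the mildest condition that approaches 72 peaks. For the interaction studies, distrust any negative result in detergent. Add a slight excess of unlabelled domain to ¹⁵N-labelled partner without CHAPS, include a nonbinding control, and measure peak heights as well as shifts, since binding to an aggregate can erase the partner's signals.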